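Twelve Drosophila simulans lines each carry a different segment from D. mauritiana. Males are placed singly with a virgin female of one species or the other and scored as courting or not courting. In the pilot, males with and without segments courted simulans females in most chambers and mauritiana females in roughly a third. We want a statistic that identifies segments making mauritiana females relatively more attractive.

Suppose a male courts when a female's attractiveness exceeds his threshold. Write his courtship probability as p = v × a, where v is his line's general readiness and a is acceptance of that female type.

If several redundant cues put donor females far below threshold, a segment can change the response to one cue while a remains zero. That case calls for an intermediate target, such as F1 females. Here, males already court mauritiana females about a third of the time, so a has room to move. The two pure species will serve.

Split each line's males evenly between them. The difference in courting fractions, d = p(mauritiana) − p(simulans), estimates v × [a(mauritiana) − a(simulans)]. Low readiness shrinks this difference toward zero but cannot change its sign. A positive difference therefore points to reversed preference, whereas a less negative one could simply mean sluggish males.

Each male contributes one independent yes or no, giving a two-by-two table per line. Apply Fisher's exact test, use Holm correction across the twelve lines, and read each difference against those of the other lines.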